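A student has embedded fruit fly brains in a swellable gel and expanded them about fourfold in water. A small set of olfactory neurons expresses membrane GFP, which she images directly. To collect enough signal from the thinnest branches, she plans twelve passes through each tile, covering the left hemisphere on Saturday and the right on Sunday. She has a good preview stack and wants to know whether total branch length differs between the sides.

The right hemisphere will be a day older when it is recorded. To see why that matters, write the background-subtracted signal as I = N × B × S × P. Here N is the amount of GFP, B is its starting brightness, S is the fraction surviving storage, and P is the fraction surviving illumination.

A branch is traced only when I exceeds a threshold, so falling S or P shortens the measured arbor. Reducing laser power improves P but leaves S untouched. She therefore needs something that also preserves waiting GFP.

EDTP (Quadrol) raises B and partly protects both S and P. She should use 1 g per 99 g of both the expansion water and the imaging water, preventing washout. Because she is measuring lengths, she must remeasure the expansion factor.

Multiday protection is not well quantified, but the equation supplies a check. After equilibration, final intensity divided by initial intensity cancels N and B, leaving S × P. Regions imaged only at the beginning and end approximate S alone. She should compare both ratios in spare gels with and without EDTP, at matched pH.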